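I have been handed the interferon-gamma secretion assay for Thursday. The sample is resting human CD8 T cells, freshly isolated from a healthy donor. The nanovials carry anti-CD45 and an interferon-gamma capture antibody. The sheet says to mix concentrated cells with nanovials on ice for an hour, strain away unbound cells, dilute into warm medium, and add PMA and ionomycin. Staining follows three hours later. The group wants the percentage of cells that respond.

Do I need a soluble blocking antibody during loading? That matters when cells arrive already secreting, as plasma cells do, because their product spreads through the crowded tube and sticks to other cells' nanovials, even on ice. But these T cells are resting, and they get their stimulus only after loading, straining and dilution. There is essentially no interferon-gamma to intercept while they are packed together. I will load without blocker, follow the sheet as written, and set the positive gate against the usual unstimulated control.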